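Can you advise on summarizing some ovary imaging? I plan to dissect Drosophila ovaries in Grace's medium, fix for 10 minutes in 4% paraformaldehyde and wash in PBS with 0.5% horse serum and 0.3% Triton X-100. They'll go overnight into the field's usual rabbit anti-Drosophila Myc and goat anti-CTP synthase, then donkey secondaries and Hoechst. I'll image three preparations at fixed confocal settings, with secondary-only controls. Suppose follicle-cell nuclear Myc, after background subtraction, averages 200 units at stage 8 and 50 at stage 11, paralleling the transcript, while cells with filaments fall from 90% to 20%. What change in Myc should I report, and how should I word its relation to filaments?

Stage 8 and stage 11 egg chambers share the same ovaries, staining solutions and microscope settings, so most technical factors cancel in their ratio. Off-target binding by the Myc antibody would not cancel, and secondary-only controls do not measure it. To create this decline, however, the unwanted target would have to be nuclear and fall in step with Myc transcript. That is unlikely for an established antibody giving the expected localization. A constant nonspecific contribution would instead make the true decline somewhat larger: 20 units at both stages would turn fourfold into sixfold.

The stages also differ in geometry and eggshell development. Poorer antibody access could dim older chambers, but follicle cells lie outside the eggshell layers they secrete and remain exposed during overnight staining after permeabilization. Imaging depth should have little effect if nuclei on the coverslip side are compared. Nuclear growth can dilute a protein, so mean intensity reflects concentration more closely than molecules per nucleus. That affects the wording without undermining the measured decline.

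The appropriate report is a fall of about 75%, or fourfold, in mean nuclear Myc immunofluorescence. Suitable wording would be: "Between stages 8 and 11, background-subtracted nuclear Myc signal in follicle cells fell from 200 to 50 units, paralleling the transcript and coinciding with a decrease in cells containing CTP synthase filaments from 90% to 20%." Myc and filaments can be described as correlated across these stages. Saying that Myc controls filament formation would require manipulating it, for example in knockdown or overexpression clones.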